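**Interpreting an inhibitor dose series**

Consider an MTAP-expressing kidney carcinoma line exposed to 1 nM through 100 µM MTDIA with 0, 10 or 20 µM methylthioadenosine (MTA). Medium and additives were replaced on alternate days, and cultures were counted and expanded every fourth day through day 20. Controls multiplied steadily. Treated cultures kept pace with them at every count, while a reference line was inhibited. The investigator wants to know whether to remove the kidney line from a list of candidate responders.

An absence of response to MTAP inhibition is misleading when treatment ends too soon. Some cells grow normally for about six days, perhaps protected by increased MTAP production, yet have nanomolar IC50s by day 12. A responsive reference line offers no protection against that mistake.

Here, however, counting continued through day 20 under supplemented conditions. A delayed response had ample opportunity to appear, and no trend emerged. The data can therefore be analyzed in the ordinary way.

First, confirm that the assay was valid. Inhibition of the reference demonstrates active compound, and steady control growth shows that crowding did not mask a difference. Check that replicates agree closely enough to reveal a halving of cell number.

Second, adjust the viable counts for material removed at each passage. If nine tenths of a culture was retained, for example, divide subsequent counts by 0.9, and repeat the adjustment for every such removal.

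Third, express each adjusted count as a fraction of the inhibitor-free control from the same day and MTA level. This separates the action of the drug from that of the supplement.

Fourth, look for the concentration at which the fraction reaches 0.5, which defines the absolute IC50. Since these fractions stay near one, there is no crossing. Give the highest tested dose as a lower bound, because a fitted value beyond that range would be meaningless.

Finally, state the result with its conditions: the IC50 exceeded 100 µM at all counts through day 20, with 0, 10 or 20 µM MTA.

The investigator can remove the line from the candidate list and may use it as a nonresponsive comparator under these culture conditions. Further exposure would be warranted if the curves were beginning to bend, but these are not. An MTAP blot to look for compensation would not change the decision.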